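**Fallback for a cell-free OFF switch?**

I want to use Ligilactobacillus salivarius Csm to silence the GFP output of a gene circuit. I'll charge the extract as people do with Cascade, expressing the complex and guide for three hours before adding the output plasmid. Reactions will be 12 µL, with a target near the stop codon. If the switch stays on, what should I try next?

**Accepted answer**

Look first at the routine you've inherited from another repressor. A step optimised for one part can work against its replacement, since parts with the same job needn't have the same requirements.

Here that step is the charging period, and it could make you discard a usable switch. Pre-expression helps Cascade, yet can abolish visible repression by this Csm, for reasons still unknown.

Before changing promoters or doses, repeat with all plasmids added together, using 1 nM Csm construct and 0.5 nM output plasmid. Read for 16 hours at 29°C beside a nontargeting control.

Then try several targets near the start of the transcript, with flanks that can't pair with the crRNA tag. The position rule is provisional, but a working complex may fail to repress at a site as late as yours.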